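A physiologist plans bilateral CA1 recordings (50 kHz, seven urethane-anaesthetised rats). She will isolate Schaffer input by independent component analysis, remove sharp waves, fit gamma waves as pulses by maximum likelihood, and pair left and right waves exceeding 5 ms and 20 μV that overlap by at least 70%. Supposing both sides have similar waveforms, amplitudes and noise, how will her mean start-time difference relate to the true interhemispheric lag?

Independent component analysis applies fixed weights to simultaneously sampled channels, so it introduces no time delay of its own. Pulse fitting then assigns each gamma wave a start time, and sampling every 0.02 ms is much finer than the waves themselves. Each measured left-right difference equals the true lag plus the difference between two fitting errors.

Fitting overlapping waves could place their onsets systematically early or late, and the thresholds favour larger events. To create a lag, however, these effects would have to differ between hemispheres. With similar waveforms, amplitudes and noise, and the same analysis on both sides, the shared bias cancels on subtraction. The remaining random errors broaden the distribution of differences but average down over many pairs.

The overlap rule also treats left and right alike. For waves lasting roughly 10 to 15 ms, it admits offsets of about 3 to 4.5 ms in either direction. It would appreciably shrink the mean only if many lags approached that limit, and has little effect on closely synchronous waves separated by around a millisecond or less.

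Her mean start-time difference should therefore be a good estimate of the true mean lag between the paired waves, in both direction and size, and should be near zero if neither side leads. She should calculate it for each rat and report the mean and confidence interval across the seven animals.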